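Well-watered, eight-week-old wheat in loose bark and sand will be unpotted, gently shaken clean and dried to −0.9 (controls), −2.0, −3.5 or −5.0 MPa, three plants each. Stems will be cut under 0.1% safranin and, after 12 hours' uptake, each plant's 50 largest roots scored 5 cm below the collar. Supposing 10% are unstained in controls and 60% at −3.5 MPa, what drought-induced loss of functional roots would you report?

Roots under tension draw safranin from the cut stem through water-filled xylem, so an unstained root counts as non-conducting. Unpotting could break roots and admit air, but to explain this result it would have to disable far more roots in the droughted plants. Loose bark and sand fall away easily, the scoring point is well above the fragile tips, and all plants are handled alike before drying. Vessels opened by breakage would already drain at −0.9 MPa, so the controls capture that damage, and it amounts to no more than about 10% of roots.

Stained roots fall from 90% to 40%, or from 45 to 20 of each 50. Relative to controls, the loss is (90 − 40)/90. Uncertainty should be calculated from the three plants per treatment, since roots on one plant are not independent.

I would report that drying to −3.5 MPa caused a loss of about 56% of otherwise functional roots, a drop of 50 percentage points among those scored.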